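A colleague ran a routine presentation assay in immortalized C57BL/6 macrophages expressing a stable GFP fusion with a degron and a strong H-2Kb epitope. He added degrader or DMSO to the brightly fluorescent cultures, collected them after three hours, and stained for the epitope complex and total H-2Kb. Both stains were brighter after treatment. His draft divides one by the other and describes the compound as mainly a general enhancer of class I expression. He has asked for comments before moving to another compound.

Keep the compound, remove the normalization, and test specificity with H-2Db and antigen-free macrophages. Higher total H-2Kb does not establish general upregulation. Class I export and stability depend on suitable peptides, which appear to be in short supply, so abruptly degrading a large store of a strong epitope can increase the allotype that carries it. The draft's ratio divides the induction by what may be part of the induction itself.

The repeat should include parental macrophages, the degron line and a line expressing the fusion without its degron, each with compound and DMSO. In the degron-free line, neither antigen abundance nor presentation should change. Collect cells at about 30 minutes and at 1, 2, 4, 8 and 24 hours, because display can crest around two hours and decline as antigen runs out. Record GFP, the complex, H-2Kb and H-2Db, with antibodies that distinguish the two allotypes.

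For the main result, subtract the signal of stained parental cells from the complex signal. Then compute the share that depends on the compound as 100 × (1 − DMSO/treated). Give the two totals their own panels.

The controls decide the conclusion. An increase restricted to H-2Kb in the degron line supports greater peptide supply. An increase in parental cells shows that the compound acts independently of the antigen. Increases in both allotypes, seen only in expressing cells, call for examining additional epitopes or the effects of losing the fusion.

If he also wants to identify the source of the peptides, he should make expression inducible, withdraw the inducer, verify that the transcript has dropped, and then degrade. Starting induction and degradation together provides the comparison for new synthesis.

Peptide limitation remains an inference from one macrophage line, with no established general effect size. His own controls must therefore carry the claim.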